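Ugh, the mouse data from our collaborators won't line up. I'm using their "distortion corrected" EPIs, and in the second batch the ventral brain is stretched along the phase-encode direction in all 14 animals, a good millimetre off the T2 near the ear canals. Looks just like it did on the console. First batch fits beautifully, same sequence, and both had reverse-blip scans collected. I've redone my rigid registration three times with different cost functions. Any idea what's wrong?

I'd bet the second batch never had the correction applied, or you were sent the uncorrected files under the corrected name. Looking just as it did on the console is the giveaway, and rigid registration can't undo a local stretch, whatever the cost function.

Ask for one animal's raw EPI and reverse-blip scan, and subtract the raw image from your "corrected" one. If they match, allowing for any motion correction, that's your answer. Also view the two blip directions together, because the stretch in one should be a compression in the other. If both distort the same way, the polarity wasn't really reversed and the correction had nothing to work with. If the pair is good, check their logs and phase-encode settings for a failed step.

With a good pair, rerun topup and applytopup using the first batch's settings, then redo the rigid registration. Topup's defaults assume a human-sized brain, so use their mouse configuration or scale the voxel sizes by ten, consistently across images. Try one animal before all 14.

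If the reverse scans are unusable, use ANTs nonlinear registration to each animal's T2, restricted to the phase-encode axis. Mask out any signal dropout near the ear canals, since unwarping won't restore it, and check that your results hold in each batch.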